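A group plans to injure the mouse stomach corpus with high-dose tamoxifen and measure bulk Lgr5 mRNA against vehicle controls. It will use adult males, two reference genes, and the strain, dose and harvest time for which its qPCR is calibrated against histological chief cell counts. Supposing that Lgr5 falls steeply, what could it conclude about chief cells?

Model answer: One molecule is representing a whole population after a perturbation. That fails if another source takes over the signal, as when the protein MPP8 accumulates on DNA although HUSH, the complex it is used to track, is leaving.

After repeated toxin doses in Lgr5-DTR mice, survivors probably upregulate Lgr5 and can conceal chief cell loss entirely. Results differ among laboratories, so that model needs checking by gastric intrinsic factor staining.

Such an error requires the marker to part company with cell number. Here, independent counts establish their relationship under the very conditions being used, and bulk Lgr5 is known to fall after high-dose tamoxifen. The group can conclude that mature chief cells are depleted, and estimate the extent from its existing calibration.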